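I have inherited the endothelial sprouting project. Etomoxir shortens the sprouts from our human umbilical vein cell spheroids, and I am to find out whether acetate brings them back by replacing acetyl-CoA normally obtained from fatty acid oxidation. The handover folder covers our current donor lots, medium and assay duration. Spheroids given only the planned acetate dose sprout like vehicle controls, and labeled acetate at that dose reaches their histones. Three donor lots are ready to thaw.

The main thing is to run the straightforward rescue at the planned dose, since the folder shows that acetate leaves sprouting intact and enters the pool I care about. I would hesitate if the supplement produced the defect by itself. That can happen in airway epithelium, where 5 mM acetate or citrate can halt differentiation and hide any benefit of the extra acetyl-CoA. My cells show no such suppression under these conditions.

I will divide each donor lot among vehicle, etomoxir, acetate, and etomoxir with acetate, keeping sodium and pH equal throughout. Supplement responses are not uniform from lab to lab, so the acetate wells stay in as a routine check, and anyone borrowing these notes should include them too.

I will photograph the spheroids at embedding for a baseline and again at our usual endpoint. Then I will measure total sprout length per spheroid with the treatment labels hidden. Spheroids get averaged within each lot, which gives me three independent replicates.

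For the calculation, I will use mean log sprout length, writing V for vehicle, I for etomoxir and B for both compounds. The share of the defect reversed is (B − I)/(V − I). With acetate alone matching vehicle, a complete bypass should bring that close to one. I will plot each lot and report the uncertainty.

Parallel wells will provide histone acetylation samples, so I can see whether etomoxir lowers the signal and acetate restores it.

If sprouting recovers, I will report support for an acetyl-CoA shortage. If acetylation recovers and sprouting clearly does not, that counts against a simple cytosolic shortage, while leaving the mitochondrial pool open. Either answer will be usable, and I see no need for a preliminary dose search. I will thaw the cells today.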